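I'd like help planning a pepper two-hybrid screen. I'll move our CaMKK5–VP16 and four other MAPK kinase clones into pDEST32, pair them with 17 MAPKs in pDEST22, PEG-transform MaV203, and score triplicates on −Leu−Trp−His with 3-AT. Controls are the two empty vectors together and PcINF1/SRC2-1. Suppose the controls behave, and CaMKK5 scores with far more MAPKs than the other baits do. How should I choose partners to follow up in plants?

Look first at what that bait will encode. pDEST32 adds the GAL4 DNA-binding domain, and your insert already carries VP16, a powerful activation domain that works in yeast. Together they make a complete transcription factor that can switch on HIS3 without any MAPK. Neither control tests this, because neither contains that bait.

The amounts are against you. A two-hybrid interaction recruits an activator only while the prey is bound, perhaps a few percent to a few tens of percent of the time for a transient kinase pair, as a rough guess. Tethered VP16 is present on essentially every bound bait. Growth also saturates once the cell makes enough histidine, so a real interaction may add nothing visible. The usual 10–100 mM 3-AT is meant to suppress modest background, and VP16-driven expression may outrun even the top of that range. A dose that did suppress it would probably erase real interactions too.

I would therefore expect growth with most or all of the 17 MAPKs, and with empty pDEST22. A few negatives would not establish specificity, since prey toxicity or variable expression can tip growth below the threshold. Real promiscuity is possible, but this construct cannot distinguish it from self-activation.

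Don't choose partners from that CaMKK5 result. Reclone CaMKK5 without VP16, check the other four inserts for the same tag, and test each bait with empty pDEST22 across a 3-AT series. Use the lowest concentration that stops its background growth, and test each prey with empty pDEST32. That adds only 22 control pairings to your 85. If CaMKK5 still self-activates, make it the prey and use the MAPKs as baits. Then take forward the MAPKs that clearly exceed their matched controls and also activate lacZ or URA3, favouring those expressed with CaMKK5 in pepper, and confirm them in plants by co-immunoprecipitation or split luciferase.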